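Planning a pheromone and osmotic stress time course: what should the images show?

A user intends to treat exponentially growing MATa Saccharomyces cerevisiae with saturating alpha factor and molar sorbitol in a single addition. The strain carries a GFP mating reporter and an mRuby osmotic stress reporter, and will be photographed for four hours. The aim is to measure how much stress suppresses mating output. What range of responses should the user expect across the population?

Expected result: Living cells should induce the mating reporter later and more weakly, but expect dead cells as well. With 10 µM alpha factor and 1 M sorbitol, roughly one cell in three dies within two hours. Scoring every cell risks reporting that loss as suppression. Death can also generate red signal that resembles stress reporter expression.

Cause: This is unresolved. A harmful interaction between sorbitol and pheromone is one possibility, but the gentler recipe below differs in both solute and osmotic strength.

Procedure:

1. Add 0.75 M KCl and 10 µM alpha factor together to log-phase cells. Expect about a fifth as much death. Reproduce this recipe before changing any part of it.
2. Stain aliquots with 0.01% (w/v) methylene blue before the addition, at two hours and at four hours. Record the percentage of blue cells as the dead fraction. Use cells receiving the combined treatment, and repeat the count for any new strain, dose or order of addition, because the rates may differ.
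3. Remove dead cells from the analysis by a test unrelated to GFP or mRuby, such as staining the imaged fields after the final exposure. A cell without GFP may be alive and merely delayed.
4. Put the reporter-free parent through the same treatment and photograph it, unstained, with the mRuby settings. Treat any new red signal as an artifact.

If death is high: Prepare six cultures, with no osmolyte, 1 M sorbitol or about 0.6 M KCl, each with and without pheromone. That KCl concentration matches the sorbitol osmotically. Extra death only with sorbitol and pheromone supports an interaction specific to the osmolyte. Comparable death with a single stimulus implicates that stimulus. Equally heavy death in both combinations counts against a sorbitol-specific effect.

Action: Run the KCl recipe, measure suppression in living cells, and report the dead fraction beside it.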